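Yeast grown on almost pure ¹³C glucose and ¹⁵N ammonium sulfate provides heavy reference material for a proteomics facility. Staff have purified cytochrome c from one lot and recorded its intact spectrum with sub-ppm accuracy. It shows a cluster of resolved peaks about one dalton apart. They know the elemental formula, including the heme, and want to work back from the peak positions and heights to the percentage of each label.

The usual shortcut is to edit the abundances in MATLAB's isotopicdist, but near complete labeling this can displace protein peaks by some 15 ppm or more, swamping the measurement error. That magnitude rests on little evidence, so test any simulator at 100% against a hand-calculated mass.

A better calculation follows from how the peaks arise. Under uniform labeling, each atom takes its isotope independently. Joining two parts with masses m₁ and m₂ and probabilities p and q therefore gives mass m₁ + m₂ with probability pq. Combinations sharing a nominal mass merge into one peak, whose abundance and centroid are

P = Σpq and M = Σpq(m₁ + m₂)/P.

Repeat until every atom is included, dropping negligible terms. This is what emass does, and no Fourier grid is involved.

Each ¹³C adds 1.0033548 Da and each ¹⁵N adds 0.9970349 Da. Exchanging one for the other preserves nominal mass while moving the exact mass only 6.3 mDa. Fitting both enrichments consequently requires matching within 1 ppm. Vary both, scale the patterns alike, treat unmatched predictions as observed zeros, and minimize the root-mean-square intensity difference.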